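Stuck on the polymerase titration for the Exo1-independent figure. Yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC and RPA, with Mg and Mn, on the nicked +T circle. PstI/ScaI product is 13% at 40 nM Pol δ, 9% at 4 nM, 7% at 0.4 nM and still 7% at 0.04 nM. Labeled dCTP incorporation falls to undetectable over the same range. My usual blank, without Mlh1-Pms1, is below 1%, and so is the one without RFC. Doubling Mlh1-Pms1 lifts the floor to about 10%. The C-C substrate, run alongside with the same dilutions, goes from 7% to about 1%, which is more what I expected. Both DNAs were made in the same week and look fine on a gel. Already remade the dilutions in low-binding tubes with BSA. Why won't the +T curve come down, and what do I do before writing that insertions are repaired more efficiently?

The 7% floor is most likely PstI cutting unrepaired DNA. Subtract the floors and both substrates gain about six points from Pol δ, so these data don't yet show that insertions are repaired better.

PstI nicks the insertion-free strand of a +T site. If Mlh1-Pms1 has nicked the other strand within about five nucleotides of the T, the molecule usually breaks into the same fragments as repaired DNA. C-C is much less susceptible. That fits the floor rising with Mlh1-Pms1, and both your blanks would miss it because they prevent incision. Less likely is polymerase contaminating the Mlh1-Pms1, making patches too short to detect with dCTP.

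Digest covalently closed, supercoiled +T DNA with PstI alone and look for nicked circles. Then run both substrates complete, without Pol δ, and without both Pol δ and dNTPs. Add endonuclease-dead Mlh1-Pms1 (Pms1 E707K) if you have it, and a Mg-only pair, since Mn encourages extra nicking.

If the floor survives without dNTPs but needs the endonuclease, it's incision-driven. Confirm by digesting +T oligonucleotide duplexes nicked near the T, or map the cuts on a denaturing gel, omitting PstI. If the floor needs dNTPs, repurify Mlh1-Pms1. If omitting Pol δ alone removes it, recheck the stock concentration and extend the dilutions.

For the figure, show raw values including the zero-polymerase point, and subtract that to compare Pol δ-dependent product in an early time course. The subtraction is approximate, since Pol δ may truly repair some of those nicked molecules. If the floor still obscures things, try an insertion in a different restriction site, testing it the same way.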